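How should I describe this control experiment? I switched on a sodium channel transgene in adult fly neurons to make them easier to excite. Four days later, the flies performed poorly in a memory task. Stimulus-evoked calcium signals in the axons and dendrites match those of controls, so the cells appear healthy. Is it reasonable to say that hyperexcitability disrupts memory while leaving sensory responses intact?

**Best answer:** Four days of expression is long enough for axonal and dendritic calcium to normalise in neurons that barely spike. NaChBac can do this in Kenyon cells, although other combinations may differ.

Record from somata on day four, alongside identically induced controls without the transgene. From about −60 mV, deliver one-second steps from −40 to +100 pA in 10 pA increments, counting only narrow spikes. Fewer spikes at matched current means you have suppressed the cells and cannot blame hyperexcitability. Without a rig, compare mean somatic ΔF/F, keeping all non-responders.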